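A chemist would naturally assume that a bulky base only mops up acid. Yet when iodine couples a thiourea to a secondary amine, the base tetramethylpiperidine attacks the intermediate meant for that amine, and the yield falls.

A pharmacologist likewise expects a second substrate outside cells to speed a drug's exit through the transporter OCT1. It can slow it, possibly by entering and occupying the inner face. In both cases, an addition seems to take what another component needs.

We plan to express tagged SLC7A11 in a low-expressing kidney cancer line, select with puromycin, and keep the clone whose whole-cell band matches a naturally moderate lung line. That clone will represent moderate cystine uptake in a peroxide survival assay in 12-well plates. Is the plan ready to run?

Here too, one component rises while something it needs stays fixed, and rivals for a fixed supply can go short. SLC7A11 reaches the surface with SLC3A2, which other transporters already use. That partner corresponds to the chemist's intermediate, although now the newcomer is the probable loser. The blot counts protein wherever it sits, so the clone's activity would be overstated.

The plan needs changing, because added SLC7A11 tends to give less uptake per unit of protein, even at moderate expression. Resident transporters cannot be swapped out like a base, so calibrate on function. Make several clones, some clearly above the reference band. Measure labelled cystine uptake per cell alongside the parental and reference lines, and keep the clone that matches, expecting its band to be stronger.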